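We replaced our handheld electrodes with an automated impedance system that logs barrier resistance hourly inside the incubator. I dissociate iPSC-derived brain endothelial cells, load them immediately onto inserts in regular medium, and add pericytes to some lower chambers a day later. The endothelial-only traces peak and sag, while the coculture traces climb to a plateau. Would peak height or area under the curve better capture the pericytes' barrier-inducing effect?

Either could mistake recovery for induction. Fresh cells plated without ROCK inhibitor can lose roughly half their resistance, which pericytes can restore. Hourly recording cannot correct that weakened control.

Seed with 10 µM Y-27632, remove it from both chambers at 24 hours, and only then introduce pericytes. Because evidence across cell lines is sparse, also run untreated cells with and without pericytes. A benefit confined to untreated cells, ending near the treated monoculture trace, indicates rescue. Claim enhancement only for a rise above a high, steady, inhibitor-treated control.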